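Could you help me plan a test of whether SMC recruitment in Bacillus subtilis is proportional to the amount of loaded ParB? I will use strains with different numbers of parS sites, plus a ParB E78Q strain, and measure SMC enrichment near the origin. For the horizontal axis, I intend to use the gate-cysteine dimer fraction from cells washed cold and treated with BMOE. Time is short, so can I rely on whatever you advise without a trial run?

Change the horizontal axis, or your slope will not describe loading. In chilled cells, hydrolysis-proficient ParB gives barely detectable dimers even with all its parS sites, so your series would bunch near zero. E78Q cross-links strongly even without the strong sites. It would look the most loaded despite having fainter foci and lower parS enrichment than wild type.

Measure untagged ParB by ChIP-qPCR with anti-ParB serum at parS, flanking DNA and a distant locus, and cross-check by imaging foci. Before comparing totals, examine peak widths by ChIP-seq, because hydrolysis mutants spread further. If widths differ, first try summing background-subtracted signal over each entire enriched region.

You need no trial to reject the dimer axis in these cells, and you can rely on ChIP and imaging as measures of local enrichment, with their ordinary controls. They do not count all DNA-bound ParB. The summed signal is only a relative measure worth trying, so check it across your own replicates before depending on it. Fit SMC against ParB enrichment in the hydrolysis-proficient series, and show E78Q separately.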